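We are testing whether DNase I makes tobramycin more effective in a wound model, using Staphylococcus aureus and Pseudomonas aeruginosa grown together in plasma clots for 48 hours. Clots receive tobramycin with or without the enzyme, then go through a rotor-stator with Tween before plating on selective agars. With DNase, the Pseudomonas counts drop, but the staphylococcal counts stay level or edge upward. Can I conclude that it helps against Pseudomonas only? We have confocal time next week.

Check whether the homogenates you plate are equally clumped. S. aureus clusters can withstand a rotor-stator and detergent, yet come apart with DNase, so fewer survivors could produce just as many colonies.

Set up vehicle (V), DNase (E), tobramycin (A) and combination (C) clots. If their homogenates differ, wash out the antibiotic and give half of each a short DNase digestion. This recovery step is not established, so confirm that counts stop rising, a dispersed control stays viable, and particle sizes converge.

Count each species separately, including bathing fluid and rinses. On the log10 scale, E above V suggests dispersal. Calculate (C − A) − (E − V) and its confidence interval, reading a negative result as extra killing only if dispersal contributes similarly to both differences.

Use the confocal session to compare cluster areas and single cells at the top, middle and bottom of the clots. TOTO-1 with SYTO 60 will show whether extracellular DNA was degraded.

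A fall in total Pseudomonas is probably a conservative estimate of benefit. For S. aureus, conclude that no benefit was detectable only if counts stay level once dispersion matches.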